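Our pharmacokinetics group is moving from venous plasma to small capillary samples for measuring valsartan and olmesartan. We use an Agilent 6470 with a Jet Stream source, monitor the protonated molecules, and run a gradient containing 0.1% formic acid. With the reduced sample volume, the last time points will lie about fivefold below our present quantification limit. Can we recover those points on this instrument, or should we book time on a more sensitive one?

The usual response is to retune the source or inject more while keeping formic acid, which leaves a potentially larger gain untouched. With Jet Stream ionization, replacing the acid with 1 mM ammonium fluoride can lift the [M+H]+ response of most sartans around tenfold. If you assumed a mere doubling, you would dismiss a change that might close your fivefold gap.

Prepare a standard low enough to stay linear with over ten times the signal. Inject it repeatedly with each additive, rinsing the system well at the changeover and opening the retention windows. Check both polarities, then divide each drug's average fluoride area by its average formic acid area.

Next, dilute the drugs in extracted blank plasma and locate where the weaker transition reaches a signal-to-noise ratio of 10. Assess suppression, keep your labeled internal standards, and revalidate.

Treat tenfold as a planning figure, as it is not established for every instrument or sartan. Make this measurement before booking another machine. Other classes need their own check, since negative-mode herbicides and perfluorinated acids change comparatively little.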